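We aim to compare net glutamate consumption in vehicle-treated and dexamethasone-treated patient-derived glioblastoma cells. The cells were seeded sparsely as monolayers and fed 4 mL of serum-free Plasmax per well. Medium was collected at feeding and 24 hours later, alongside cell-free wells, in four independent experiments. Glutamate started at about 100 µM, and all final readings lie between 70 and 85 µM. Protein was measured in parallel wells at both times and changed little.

Consumption will be calculated from the two existing time points. A day-long interval fails when glutamate runs out before collection. Established glioblastoma monolayers can clear 100 µM in about 3 hours and spend the next 21 near zero, in which case the endpoint records supply and a rate requires early samples. That behaviour varies between labs and should be checked against each experiment's readings. Here, every well retains at least 70 µM, so the supply was not exhausted and the usual calculation applies.

For each well, we will subtract its final concentration from that of the matched cell-free wells. We will multiply this difference in µM by 4 mL, then divide by 24 hours and by mean cell protein in mg. The result will be reported as average net uptake in nmol per hour per mg.

Replicate wells will be averaged within each experiment. Dexamethasone and vehicle will then be compared as pairs across the four experiments, and we will present the mean difference with its 95% confidence interval. Seeding density and medium volume will accompany the results. No additional sampling is needed.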